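Shuffle the connection strengths in a trained network of simulated neurons, watch performance collapse, and you might decide that learned wiring explains the whole benefit of training. But shuffling can also leave neurons short of inhibition, probably destabilising them. A random network with matched excitation and inhibition can do nearly as well as the trained one.

Immunologists face something similar when they knock down Sec22b to stop delivery from the endoplasmic reticulum. Endosomes that help present antigen can disappear too, possibly through misrouting, unseen by the usual stains. In both fields, one manipulation disturbs two things, and only one gets the credit.

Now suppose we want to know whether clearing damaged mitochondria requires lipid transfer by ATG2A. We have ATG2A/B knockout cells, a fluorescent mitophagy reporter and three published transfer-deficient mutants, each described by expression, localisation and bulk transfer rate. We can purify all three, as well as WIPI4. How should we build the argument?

Each mutant is our shuffle, a single change to a system doing several things. Transfer corresponds to the wiring, and membrane tethering to the balance that might go with it. Localisation, like those routine stains, could look fine throughout. If tethering fails, we might blame transfer for a block that lost contact alone would cause.

Several such mutants are reported to tether poorly. The evidence is slim, but failed rescue cannot identify transfer as the required activity until we exclude this. Bulk rates won't help, since weaker tethering lowers them too.

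So begin with bead-bound membranes and measure how many fluorescent liposomes each protein captures. Titrate against wild type, and include a sample without protein. Measure transfer using the same lipids, vesicle sizes and WIPI4. Take into cells a mutant that tethers normally but transfers poorly. If none qualifies, say that your rescue experiment cannot separate the two activities.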